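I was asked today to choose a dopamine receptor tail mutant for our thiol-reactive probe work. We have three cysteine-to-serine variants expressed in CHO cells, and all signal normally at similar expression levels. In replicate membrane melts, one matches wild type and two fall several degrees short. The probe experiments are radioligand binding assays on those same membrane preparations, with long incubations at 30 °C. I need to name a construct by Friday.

Could this ranking mislead me? It could if we were going to purify the receptor, because losing a palmitoylated cysteine can go unnoticed in membranes and then prove costly in detergent. In that case I would compare every variant after purification. But our binding assays use the very membranes we melted, and the receptor never leaves the bilayer. The measurements therefore already describe the environment that matters. I will take the variant that matches wild type, confirm that its binding survives the full incubation at 30 °C, and go ahead.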